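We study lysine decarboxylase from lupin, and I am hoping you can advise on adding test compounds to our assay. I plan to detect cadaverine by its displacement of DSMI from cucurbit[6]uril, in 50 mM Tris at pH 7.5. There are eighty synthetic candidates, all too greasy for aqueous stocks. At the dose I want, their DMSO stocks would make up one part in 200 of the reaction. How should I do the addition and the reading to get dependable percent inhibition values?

Add the compounds to a reaction that contains no reporter, and dilute samples of it 100-fold for reading.

One part in 200 is 0.5% DMSO, or about 70 mM, against a micromolar reporter. DMSO dims the cucurbit[6]uril-DSMI complex in Tris at pH 7.5, and that much erases most of the window. A solvent control corrects the baseline without returning the lost range. The procedure below comes from work with human ornithine decarboxylase, but the dimming needs no enzyme, so it very probably applies to yours. Your enzyme amount and timing will need their own adjustment.

1. Check the reporter without enzyme at 0, 0.005, 0.015, 0.05, 0.15 and 0.5% DMSO, in triplicate, with and without the cadaverine expected at detection. The difference at each level is your window. The usual ceiling is 0.005%, though buffer and reporter concentrations can move it.
2. Mix 1 µL of compound stock with 99 µL of enzyme and preincubate for 15 minutes at a temperature that suits it. Include DMSO-only and enzyme-free controls.
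3. Start with 100 µL of lysine solution. Try 200 µM first, adjusting substrate and enzyme until enough product forms to survive dilution.
4. At fixed times, pipette 2 µL into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI. The DMSO is now 0.005%.
5. Wait more than 10 minutes in the dark, using the same delay throughout, and read.
6. At a time point within the linear response, calculate percent inhibition as 100 × (sample − vehicle control) / (enzyme-free control − vehicle control).

Using 10 mM Tris should widen the window further, but will not by itself prevent the interference. You will lose continuous reading and spend more enzyme and lysine. Run a pilot plate of controls, and commit the eighty candidates when cadaverine is clearly detectable and the Z-factor is above 0.5.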